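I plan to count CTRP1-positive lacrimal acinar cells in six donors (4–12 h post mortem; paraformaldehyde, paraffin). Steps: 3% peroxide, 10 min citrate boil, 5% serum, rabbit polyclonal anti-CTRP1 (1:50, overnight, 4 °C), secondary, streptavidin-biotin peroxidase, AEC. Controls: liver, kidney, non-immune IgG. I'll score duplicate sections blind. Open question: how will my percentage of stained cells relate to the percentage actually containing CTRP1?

If the count proved wrong despite clean controls, the cause would have to be something those controls cannot reveal. General antibody sticking is a poor candidate. A polyclonal at 1:50 can give cytoplasmic or granular background, but non-immune rabbit IgG at the same concentration on lacrimal sections should show it too. The same applies to endogenous biotin, which citrate boiling can unmask in glandular epithelium and which peroxide and serum do not block. It could colour many acini, but it would also colour the IgG control, prompting an avidin-biotin block or polymer detection. Neither is likely to mislead unnoticed, provided that control is run on the gland itself.

The real blind spot is recognition of another protein by the immune antibody, such as a related C1q-family member. Non-immune IgG lacks those binding sites, and staining in liver and kidney does not identify the antigen in lacrimal tissue. To inflate the percentage substantially, that protein would have to be abundant in acinar cells lacking CTRP1. This is possible, but nothing given points to it. Agreement with an antibody against a different epitope, or with in situ hybridization, would test it.

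The controls also cannot show lacrimal CTRP1 that goes undetected. A secreted protein may be present at low levels or concentrated in apical granules outside the section plane, and 4–12 hours of autolysis may weaken the signal. Many antigens survive that delay well, so this should mainly remove borderline cells. A decline with post-mortem interval would be a warning.

With a clean, matched lacrimal IgG control, the stained percentage should roughly reflect the percentage containing appreciable CTRP1, probably somewhat underestimating the percentage containing any at all. It should be reported per donor as the percentage of CTRP1-immunoreactive acinar cells.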